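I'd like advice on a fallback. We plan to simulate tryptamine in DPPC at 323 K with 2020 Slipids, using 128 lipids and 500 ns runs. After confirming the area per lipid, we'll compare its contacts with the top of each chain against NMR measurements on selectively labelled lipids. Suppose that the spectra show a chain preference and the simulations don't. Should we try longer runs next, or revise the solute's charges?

Before either, notice that your contacts fall at the seam between a reworked part of the lipid model and the chains attached to it. Correcting one side of such a seam can strain the other, without disturbing the dimensions of the membrane enough to raise an alarm.

POPC gives grounds for suspicion. There, the update's better headgroup and glycerol order comes with roughly quadrupled sn-1 order error and two esters at the same depth, all at unchanged area. The chains probably leave the backbone wrongly. I can't say that DPPC follows suit, but it has the same linkage. If it does, tryptamine could meet two sites that are too alike. Longer runs would preserve that fault, and new charges might make the solute compensate for a lipid error.

Your next step should be two solute-free DPPC bilayers, one original and one updated, at 323 K with both cutoffs at 1.4 nm. Score sn-1 and sn-2 order separately against NMR. Look at sn-1 C2 and C3 for paired hydrogens differing by more than 0.02 without experimental support, and ask whether the sn-1 ester is deeper beyond its block-averaged uncertainty. If these checks favour the original, as they do for POPC, rerun tryptamine with it, leaving the charges alone.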